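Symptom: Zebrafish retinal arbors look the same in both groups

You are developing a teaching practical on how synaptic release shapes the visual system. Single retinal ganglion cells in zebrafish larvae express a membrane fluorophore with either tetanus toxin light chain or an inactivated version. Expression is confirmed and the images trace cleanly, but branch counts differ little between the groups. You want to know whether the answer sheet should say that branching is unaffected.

A difference between two groups reveals nothing about a change they share. In flies, the inactivated construct IMPTNT-V can slightly alter branching and may have residual activity. If your control behaves similarly, it could mask a small effect. The evidence rests on one fly cell type, its cause is unsettled, and it may not apply to your construct, so test it in your fish.

1. **Add larvae expressing just the fluorophore.** This is the essential fix. Run them beside both toxin groups, matching driver, strain and age. Retain the inactivated group to control for transgene expression, and sacrifice imaging regions before either control.

2. **Split the counts.** Score retinal dendrites and tectal terminals independently in isolated cells. Pooling can cancel opposing changes.

3. **Make all three comparisons.** Let R be the fluorophore-only mean, I the inactivated mean and T the active mean. In each region, obtain confidence intervals for the full change (T − R), the control's displacement (I − R) and the remainder due to active toxin (T − I). Your original comparison measured only that remainder.

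4. **Locate the control.** If the interval for I − R excludes every shift big enough to matter, accept the control as neutral. If it is too wide to tell, image more larvae. If I sits partway from R to T, the original comparison may have understated the change. If I and T are equally displaced, either residual activity or a nonspecific effect could be responsible. No standard correction can replace this check.

5. **Rule out uneven labeling.** Brighter cells show more fine branches, so compare fluorescence across groups.

6. **Confirm the explanation.** Silence the cells with Kir2.1 before ascribing any change to lost activity, since the toxin also disrupts vesicle trafficking that growth may require.

Two groups can be enough to demonstrate a large effect. Write "unaffected" only when the interval for T − R excludes a meaningful change.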